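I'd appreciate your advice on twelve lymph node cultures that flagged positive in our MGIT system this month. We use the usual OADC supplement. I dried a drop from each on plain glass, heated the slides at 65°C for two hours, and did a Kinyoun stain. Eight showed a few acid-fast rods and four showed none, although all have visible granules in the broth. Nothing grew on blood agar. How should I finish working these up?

Hold off on calling those four negative. Heat-fixed broth often washes off despite its albumin, and UV-C makes that same albumin stick.

Remake all twelve smears using 30–50 µL over a 1 cm circle. Dry and heat them as before, then lay them uncovered, facing the bulbs, in a crosslinker for 10 minutes at around 3.5 mW/cm². If you lack one, close your biosafety cabinet and run its germicidal lamp over them for a minimum of 4 hours. Then stain, still treating them as viable.

Give each slide a duplicate shielded with dark paper, and count 100 fields at 1,000× with the labels coded. More bacilli on the exposed slides would point to wash-off. Haze alone only shows that the medium stayed put.

Run sterile broth too, as the background will be redder and dirtier and the false-positive rate hasn't been established. UV can also make bacilli stain faintly, so put any tube that remains negative through your normal reincubation and identification workup.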